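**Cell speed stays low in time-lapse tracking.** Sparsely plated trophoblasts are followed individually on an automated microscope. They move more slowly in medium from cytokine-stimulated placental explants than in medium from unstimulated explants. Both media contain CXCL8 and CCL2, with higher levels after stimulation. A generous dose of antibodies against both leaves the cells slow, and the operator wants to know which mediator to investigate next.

**Possible cause.** The antibodies may have removed the signal that supports normal movement along with the excess that hinders it. Datasheet potency describes blockade and cannot tell you which dose restores speed.

**Remedy.** Find the dose in the tracking assay itself.

1. Prepare twofold dilutions extending well below the failed dose, plus a zero, for each antibody and the mixture. Wider steps can miss the useful range.
2. Apply every dilution to stimulated and unstimulated media. Include equal-IgG isotype wells in both, and a serum positive control.
3. Using mean speed, calculate (stimulated with antibody − stimulated with isotype)/(unstimulated with isotype − stimulated with isotype).
4. Keep the lowest dose that scores near one and leaves speed in unstimulated medium intact. Recheck it and adjacent doses with other explants, retitrating when chemokine levels change.

**Verification.** Recovery that fades at higher doses, with slowed controls and an inactive isotype, suggests excessive neutralization. If controls slow and nothing recovers, try lower and intermediate doses before changing targets. The bell-shaped response is inferred from little evidence, so test it by adding graded recombinant chemokines to unstimulated medium.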